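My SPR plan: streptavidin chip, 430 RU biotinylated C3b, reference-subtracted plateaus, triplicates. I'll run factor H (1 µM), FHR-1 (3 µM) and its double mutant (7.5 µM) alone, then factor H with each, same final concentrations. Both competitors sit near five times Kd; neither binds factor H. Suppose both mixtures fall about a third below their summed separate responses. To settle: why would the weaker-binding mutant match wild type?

Your concentrations imply Kd values near 0.6 µM for FHR-1 and 1.5 µM for the mutant. Equilibrium competition depends on concentration divided by Kd, so each alone fills about 83% of its sites. If factor H is roughly at its own Kd, either competitor would cut its occupancy of a shared site from about 50% to 14%.

I did consider whether the surface could produce the shortfall. Biotinylation may obscure some C3b sites, and streptavidin can cluster C3b enough for dimeric FHR-1 to bridge it. However, lost sites shrink the separate and mixed responses together, and 430 RU is a sparse coating shared by both variants. Binding to streptavidin or dextran, and refractive shifts from storage buffers, should largely subtract out or be additive, so they are unlikely to remove a third of the signal.

Regeneration, if you use it, could also damage C3b and depress later injections. That would require losing about a third of the capacity, which would be obvious in your repeated factor H plateaus. Since neither competitor binds factor H, sequestration in solution doesn't explain it either.

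The mutant matches because you supply 2.5 times as much, offsetting its 2.5-fold weaker affinity. The shortfall supports both proteins competing with factor H for C3b to a similar extent at matched occupancy, though it isn't the percentage of factor H displaced, since both partners contribute mass. To show the potency difference, titrate both over the same concentrations, including roughly 0.3–1.5 µM.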